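With phospholipid vesicles, the tryptophan of cholesterol- or tocopherol-tagged peptides can be quenched by 16-doxyl-stearic acid (16-NS), and not by 5-doxyl-stearic acid (5-NS), while remaining at least partly exposed to water. It is usual to read this pattern as burial near the bilayer center. For lipid-anchored peptides, that inference is unsafe.

Judge exposure from acrylamide quenching and emission shifts instead. Acrylamide penetrates bilayers poorly, and tryptophan emission usually shifts blue in nonpolar surroundings. Start with 5 μM peptide, with and without 0.5 mM POPC vesicles, and include untagged peptide. Titrate acrylamide, exciting at 290 nm, and fit I0/I = 1 + Ksv[Q]. Then compare emission centers of mass for 10 μM peptide in 2 μM dodecyl maltoside, with and without 2 mM POPC. A Ksv that keeps most of its buffer value, together with a red shift, indicates at least partial exposure. These readouts give no depth, and they average bound and free peptide.

Confirm binding independently of tryptophan. Titrate peptide into vesicles labeled with di-8-ANEPPS and look for a fall in the 455/525 nm excitation ratio at 670 nm emission, with solvent and free-tag controls. This detects membrane interaction where tryptophan intensity titrations are inconclusive, though it does not give the fraction bound in your quenching samples.

One possible explanation for the pattern is that the 16-doxyl group snorkels to the interface and meets a surface tryptophan, although this leaves the absent 5-NS quenching unexplained. Alternatively, 16-NS may enter peptide aggregates while free peptide supplies part of the acrylamide signal. Withholding a depth is right either way.

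If acrylamide and the emission shift disagree, titrate 16-NS into peptide without vesicles. Quenching there shows that the probe can reach the tryptophan without a bilayer, so isolate vesicle-bound peptide and remeasure.

The pattern occurs in lifetime measurements with POPC vesicles and self-assembling, PEG-linked VIKI peptides, and it requires the lipid tag. Other sequences, linkers, anchors and lipid compositions are untested, so treat the same pattern there as establishing neither burial nor exposure. Conventional depth analysis, where both probes quench, is not called into question.

By default, assign no depth from 16-NS-only quenching of a lipid-anchored peptide. Report exposure from acrylamide and spectral shifts, and confirm binding independently.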